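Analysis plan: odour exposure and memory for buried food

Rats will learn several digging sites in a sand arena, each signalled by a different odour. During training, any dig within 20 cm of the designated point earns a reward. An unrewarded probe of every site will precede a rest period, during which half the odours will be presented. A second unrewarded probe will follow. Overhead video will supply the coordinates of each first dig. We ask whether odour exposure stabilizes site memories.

The primary outcome will be drift, the straight-line distance between a rat's first-probe and second-probe digs for the same odour. Accuracy, the distance from the second dig to the designated point, will always accompany it.

The broad reward zone permits a rat to adopt an off-centre spot, and an odour carries no information that could correct it. A dig could move a long way around the designated point while remaining equally far from it. Neither change scores nor a baseline error covariate would recover that movement.

We will discard sites whose first-probe error exceeds the animal's mean by over two standard deviations, then match exposed and unexposed sites on that error.

This reasoning comes from human placement tasks, where improved sensitivity remains tentative, and it may not transfer to rats. We will therefore first pool conditions and verify that, for most animals, second digs lie closer on average to first digs than to designated points. Failing that, accuracy becomes primary.

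Finally, we will test per-animal differences in mean drift, unexposed minus exposed, against zero.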